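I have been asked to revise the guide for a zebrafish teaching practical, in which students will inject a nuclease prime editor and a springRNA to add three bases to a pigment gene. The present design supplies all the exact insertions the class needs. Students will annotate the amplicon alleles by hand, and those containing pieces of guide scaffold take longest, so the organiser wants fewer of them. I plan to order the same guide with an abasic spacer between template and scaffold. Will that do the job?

First I should be clear about what the spacer buys. In injected zebrafish embryos it cuts down scaffold insertions, with no detectable increase in exact ones. That becomes a trap when someone is short of exact edits and expects the scaffold reads to turn into them. Their exact share of edited reads climbs as faulty products drop out, while their exact share of all reads stays put. If that were my problem, I would move to a pegRNA with a homology arm of 13–14 nt, which gives several times more exact insertions.

But this class already has enough. The organiser is asking for fewer alleles with scaffold bases, and the spacer delivers that directly. Nothing in my plan depends on those alleles being replaced by correct ones.

During the preparatory injections I will sequence about ten embryos individually for each guide. I will count scaffold-containing reads out of all reads to see the size of the reduction, and record exact reads alongside them. I am ordering the springRNA with the spacer.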